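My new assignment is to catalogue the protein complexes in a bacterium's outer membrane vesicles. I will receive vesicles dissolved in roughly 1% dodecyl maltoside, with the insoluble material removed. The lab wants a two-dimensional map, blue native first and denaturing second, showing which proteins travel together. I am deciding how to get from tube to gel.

A transparent extract may still carry plenty of lipid, which might explain why vesicle samples can smear and conceal even abundant complexes. Respinning or desalting is unlikely to cure that.

Before adding dye, I will dilute the sample tenfold in cold native buffer with 0.5% dodecyl maltoside, then restore its starting volume by ultrafiltration. I need a 100 kDa cutoff, since smaller pores trap detergent micelles.

I cannot assume the benefit extends to every organism. I will map equal amounts of washed and unwashed protein, keeping the step only if spots become more compact.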